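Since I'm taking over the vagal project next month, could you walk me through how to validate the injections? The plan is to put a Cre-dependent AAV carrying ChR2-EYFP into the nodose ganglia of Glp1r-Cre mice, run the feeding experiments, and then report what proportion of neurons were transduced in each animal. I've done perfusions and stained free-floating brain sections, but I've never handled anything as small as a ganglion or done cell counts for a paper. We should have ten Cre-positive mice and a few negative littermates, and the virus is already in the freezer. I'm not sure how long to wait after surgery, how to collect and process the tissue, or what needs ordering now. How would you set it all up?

I'd allow four weeks before starting the feeding experiments, then count EYFP-positive neurons in sectioned ganglia and confirm terminal labelling in the brainstem. Practise the dissection on spare mice now, and if possible inject one or two extra Cre-positive animals as a pilot.

Order chicken anti-GFP, which recognises EYFP, an anti-chicken 488 secondary, rabbit anti-PGP9.5 as a neuronal marker, an anti-rabbit 647 and DAPI. You'll also need Superfrost Plus slides, a hydrophobic pen, OCT, fine forceps and spring scissors.

Perfuse with PBS and 4% PFA. Under a dissecting scope, follow the vagus alongside the carotid to the swelling at the skull base, chipping away bone to free it. Leave a nerve stump as a handle and keep left and right separate. Postfix ganglia for one to two hours and the brain overnight, then sink both in 30% sucrose. A dab of tissue dye helps you find the ganglion in OCT.

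Cut 14 µm longitudinal sections directly onto slides in four series, and dry them for an hour. Work RNase-free from dissection onwards and store two series at -80°C. Block in 5% serum with 0.3% Triton, apply both primaries overnight at 4°C, starting with GFP at 1:1000 and PGP9.5 at 1:500, then secondaries at 1:500 for two hours. Stain the medulla free-floating, looking for fibres in the NTS and area postrema, and check fibre placement if implanted.

Direct injection may well give plenty of signal, but tagged channels can be too faint in sensory neurons to score even with antibody, so you could undercount. Check that positive cells stand out clearly in the pilot, ideally against RNAscope on neighbouring sections. If they don't, count by RNAscope, which detects the mRNA however little protein accumulates. Order the kit, an EYFP-matched probe and control probes before the main cull, and threshold against the negative probe.

Count one complete series blind, including only neurons with a visible nucleus. Use confocal images, because membrane-bound ChR2 on passing axons can make negative cells look positive. Set your antibody threshold using uninjected ganglia, measure leak in injected Cre-negative littermates, and fix exclusion criteria before seeing the feeding data.

Report EYFP-positive cells as a percentage of all neurons per side and animal. Expect a minority, since only a subset expresses Glp1r, and the fused jugular ganglion dilutes the count further. If you need the percentage of Glp1r neurons transduced, use RNAscope for Glp1r and EYFP on a spare series.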